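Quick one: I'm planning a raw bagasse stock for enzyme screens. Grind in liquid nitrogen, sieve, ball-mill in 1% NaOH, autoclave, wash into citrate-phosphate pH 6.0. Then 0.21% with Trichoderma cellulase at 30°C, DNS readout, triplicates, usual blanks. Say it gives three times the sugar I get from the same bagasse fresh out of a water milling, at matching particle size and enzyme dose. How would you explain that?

I'd look first at what the NaOH does besides suspending the particles. It cleaves acetyl groups and the ferulate esters linking xylan to lignin, dissolves lignin and some hemicellulose, and swells the wall. Since the wash comes after autoclaving, the bagasse is cooked in 1% alkali at about 121°C, which is a standard pretreatment. Washing then removes the dissolved material, leaving porous, cellulose-enriched solids. That can easily triple digestion at the same particle size.

Could autoclaving itself explain it, given that my comparator is fresh? I doubt it. A short cycle in water can alter aggregation and extract a little material, but substantial hydrothermal pretreatment generally needs roughly 160°C or more. I'd expect a modest change, well short of threefold. Leftover alkali doesn't persuade me either, because washing into buffer should remove it, and raising the pH above 6 would slow Trichoderma cellulase.

So I'd attribute the gain to alkaline pretreatment, accelerated by the heat. The stock is no longer raw bagasse, and screening on it could miss enzymes that help attack intact walls, such as acetyl and feruloyl esterases. For a raw stock, I'd mill and autoclave in water, check it once against the fresh suspension, and keep the NaOH version as a separate, pretreated substrate.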